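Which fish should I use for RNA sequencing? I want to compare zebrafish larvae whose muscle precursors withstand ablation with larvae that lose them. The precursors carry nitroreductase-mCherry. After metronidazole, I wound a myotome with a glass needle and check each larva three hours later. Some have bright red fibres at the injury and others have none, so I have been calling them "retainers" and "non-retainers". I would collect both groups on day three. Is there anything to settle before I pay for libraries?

Settle the group assignments first, because your "retainers" may have no surviving precursors. Fibres that redden so soon at a wound have probably soaked up mCherry from the cells you killed. That requires no fusion, either before or after treatment. You could end up sequencing differences in injury or dye release and calling them resistance. Uptake has not been shown directly, and your single look cannot rule out older label either.

Assign groups by counting intact mononucleate precursors relative to vehicle siblings. Ignore fast-moving phagocytes carrying red debris, and use an independent reporter, since cells missed by the transgene survive unlabelled.

If you also want evidence that survivors repair muscle, house larvae individually. Take identically acquired stacks after the drug but before the needle, at three hours, and each day until collection. Include vehicle larvae and unwounded myotomes. Exclude and report fibres that were red beforehand, as well as early wound fibres whose colour fades. Credit survivors only with durable label emerging from roughly one to two days, matched to vehicle timing. Do not sort by wound closure, because small wounds can appear to heal despite successful ablation.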